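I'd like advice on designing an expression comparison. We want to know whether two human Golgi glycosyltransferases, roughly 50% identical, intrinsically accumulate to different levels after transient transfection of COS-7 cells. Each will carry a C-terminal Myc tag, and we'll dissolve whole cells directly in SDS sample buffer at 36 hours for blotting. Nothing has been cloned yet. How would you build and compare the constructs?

With membrane proteins, people usually worry about losing one in a discarded pellet, but your whole-cell samples avoid that step. The subtler issue is that you want an intrinsic ranking from a procedure that may fit your candidates unequally. Apply just one version of it, and a poor fit looks like a poor candidate. Chemists meet this when releasing lipid A from bacterial surface molecules: the same mild acid frees plenty from one strain and little from another, possibly because the attached sugars differ.

For you, the procedure is expression from a vector. Put both genes in just one, and it may restrict one coding sequence so much that you label the protein a poor expresser, although another backbone would bring the two level. Replicates would only repeat the error. We don't know how common this is, and an interaction with the 5′ untranslated region is only a proposed explanation.

Because sharing a vector doesn't remove its influence, build four constructs from the outset. Inspect the stretch between promoter and start codon in your available vectors, pick two with different 5′ untranslated regions, and put both genes in each with identical tags and Kozak sequences. Transfect in parallel, using at least two preparations of each plasmid. Check quantification with a dilution series, normalize to loading, and divide one protein's signal by the other's within each vector. Report a changing ratio as vector dependence, and pursue mRNA or degradation measurements if the gap remains.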